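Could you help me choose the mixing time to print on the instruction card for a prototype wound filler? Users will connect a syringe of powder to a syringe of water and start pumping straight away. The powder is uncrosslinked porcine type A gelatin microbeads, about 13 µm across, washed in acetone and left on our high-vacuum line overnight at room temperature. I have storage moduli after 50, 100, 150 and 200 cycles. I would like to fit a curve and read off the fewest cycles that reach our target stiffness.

Change the drying before you fit that curve. High vacuum slows the wetting of gelatin beads even without heat. Shear bonds their surfaces only once they are hydrated, and 100 cycles take under two minutes, so your early strokes probably achieve little. A card based on these data could prescribe more pumping than well-wetting powder needs.

1. Spread freshly washed beads thinly in a ventilated place. Dry them for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. This is the step that matters most.
2. Confirm that the mass has stopped changing and seal the powder. Do not finish it on the vacuum line.
3. Put 20 µL of water on a sample. It should vanish in about a second, whereas a poorly wetting powder takes several. Weighing cannot tell you this.
4. Load 400 mg of beads opposite 1.6 mL of water and mix at 25 °C, one back-and-forth cycle per second, for 100 cycles. Exclude air, since a volume equal to the water can raise the modulus roughly tenfold. Keep bead size fixed too.
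5. Measure the storage modulus immediately between parallel plates at 25 °C, 1 Hz and 0.5% strain. Expect something on the order of a hundred pascals.
6. If wetting is slow or the gel is weak, compare three samples mixed at once with three rested in water for 60 minutes first. Recovery after resting means that hydration is limiting and that the batch needs the rest.
7. With promptly wetting powder, repeat your cycle series and choose the count for the card.

Your existing stock remains usable with an hour in water before mixing, although that does not suit an instant kit. The evidence for the drying effect covers only one gelatin, and desiccant storage is untested. If the package will contain a desiccant, repeat steps 3 and 6 on packaged powder.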